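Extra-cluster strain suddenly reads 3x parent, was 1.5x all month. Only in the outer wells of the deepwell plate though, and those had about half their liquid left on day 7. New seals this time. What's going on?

It's almost certainly evaporation. Losing half the liquid doubles the concentration, which turns your usual 1.5x into exactly the 3x you're seeing. Outer wells dry fastest, and the new seals probably pass more vapour or seat badly at the edges.

To confirm, measure what's left in each well and multiply the titre by final volume over starting volume. Do the same for the parent, and the ratio should drop back to about 1.5x. Any parent wells on the edge should be inflated too. Use the inner wells for this run's result, since drying also changes aeration and growth, so the correction is only approximate.

For the next plate, go back to the old seals or use a clamped sandwich cover, and humidify the shaker to around 80% if you can. Fill the perimeter with sterile water or medium, scatter both strains across the inner wells, and weigh the plate on days 0 and 7. If you have to keep the new seals, try them on a plate of water first. Should the corrected ratio stay well above 1.5x, compare the strains in flasks before believing it.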